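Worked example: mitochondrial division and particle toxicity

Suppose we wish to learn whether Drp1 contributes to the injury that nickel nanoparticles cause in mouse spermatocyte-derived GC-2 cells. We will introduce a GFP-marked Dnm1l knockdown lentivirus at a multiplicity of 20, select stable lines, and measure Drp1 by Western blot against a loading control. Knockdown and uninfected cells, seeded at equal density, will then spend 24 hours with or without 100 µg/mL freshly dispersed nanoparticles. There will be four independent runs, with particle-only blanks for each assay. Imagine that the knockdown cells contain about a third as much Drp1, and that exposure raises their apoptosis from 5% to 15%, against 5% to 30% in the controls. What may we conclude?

If Drp1 played no part, you would expect nickel to add about 25 percentage points of apoptosis in both lines. It adds only 10 in the knockdown, so consider what else could remove the other 15.

Your controls were neither infected nor selected, and those steps might themselves alter Drp1. A sustained two-thirds fall is much more readily explained by the targeting sequence, however, and your blot establishes the reduction whatever its cause. Selection or an off-target effect could separately alter nickel sensitivity, but would have to more than halve the response. That is possible, particularly in a single clone, though less likely than an effect of losing a protein known to assist mitochondrial fragmentation and cytochrome c release.

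You also haven't named the apoptosis readout. GFP would overlap with annexin V-FITC or green TUNEL, so use a spectrally separate label. Simple bleed-through would inflate the knockdown baseline, which your matching 5% values argue against, provided you haven't raised that line's threshold to accommodate GFP. Optical interference from nickel should be similar in both lines, and your blanks cover signal from the particles alone.

You may reasonably conclude that the results support a contribution of Drp1 to nickel nanoparticle-induced apoptosis in GC-2 cells, with knockdown reducing the induced increase by about 60%. A similarly selected non-targeting line, plus a second hairpin or rescue, would secure that attribution. The 60% is not Drp1's exact share of the injury, since a third of the protein remains, and implicating fission itself would require examining the mitochondria.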